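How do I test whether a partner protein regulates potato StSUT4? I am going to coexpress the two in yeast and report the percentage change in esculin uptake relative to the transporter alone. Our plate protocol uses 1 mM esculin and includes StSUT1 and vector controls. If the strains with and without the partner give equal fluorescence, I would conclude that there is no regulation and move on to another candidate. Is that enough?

First make sure there is uptake for the partner to change. At 1 mM, active StSUT4 can be indistinguishable from vector. Even complete inhibition would then look like no effect, and your percentage would have a denominator near zero. Good StSUT1 wells won't warn you, because a high-affinity carrier copes with that concentration.

Your best opening choice is 8 mM esculin in 25 mM phosphate, pH 5. Give the cells 60 minutes with shaking at 30 °C, wash twice, read at 367 nm excitation and 454 nm emission, and normalise to OD600.

Other groups' experience is mixed, so spend one plate on StSUT4, StSUT1 and vector at both 1 and 8 mM, with and without 20 mM sucrose or sorbitol. Look for sucrose to roughly halve the signal while sorbitol takes off only about a tenth.

Then subtract the matching transporter-free strain from each reading and calculate 100 × (with partner − without partner)/without partner. Make that comparison at the lowest concentration where StSUT4 alone shows sucrose-sensitive uptake above background.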